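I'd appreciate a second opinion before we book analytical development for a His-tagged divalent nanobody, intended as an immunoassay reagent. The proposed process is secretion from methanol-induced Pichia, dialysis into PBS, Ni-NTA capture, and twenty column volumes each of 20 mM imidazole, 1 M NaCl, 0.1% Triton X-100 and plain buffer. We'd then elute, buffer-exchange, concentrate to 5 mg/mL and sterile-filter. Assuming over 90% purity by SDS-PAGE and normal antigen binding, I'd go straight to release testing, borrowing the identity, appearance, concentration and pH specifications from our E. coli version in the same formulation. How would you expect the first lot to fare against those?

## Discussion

Concentration and pH are set by the final exchange and concentration steps, so both should transfer to the same formulation. Identity could shift through glycosylation or incomplete signal peptide processing. That would matter for a strict intact-mass specification, but it depends on the construct, and an identity test based on binding or gel mobility will probably pass. Normal binding also argues against gross misfolding.

Appearance depends on what else travels with the protein. Methanol-induced Pichia cultures commonly give yellow, green or brownish supernatants, and a secreted nanobody sits among those pigments for days. Free, small pigment molecules should leave during dialysis or in the column flow-through. Any pigment bound to the nanobody, however, stays in the bag and is captured with it.

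The washes look thorough, but imidazole mainly removes weak resin binders, salt disrupts electrostatic contacts, and mild Triton removes loosely held hydrophobic material. Tightly associated pigment could survive all three and elute with the product. It would then be retained by the concentrator and pass through the sterile filter. A tint invisible in dilute fractions can be obvious at 5 mg/mL, and neither SDS-PAGE purity nor antigen binding would reveal it. The E. coli material never encountered this broth, so its specification presumably calls for a colourless solution.

The first lot will probably meet identity, concentration and pH, but has a substantial risk of failing appearance through a yellow to brown tint. Confidence is moderate, since pigment binding varies between proteins. Before booking release testing, take a small batch through to 5 mg/mL and compare its colour with the E. coli product. If it is tinted but performs normally in the immunoassay, write a Pichia-specific colour limit.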